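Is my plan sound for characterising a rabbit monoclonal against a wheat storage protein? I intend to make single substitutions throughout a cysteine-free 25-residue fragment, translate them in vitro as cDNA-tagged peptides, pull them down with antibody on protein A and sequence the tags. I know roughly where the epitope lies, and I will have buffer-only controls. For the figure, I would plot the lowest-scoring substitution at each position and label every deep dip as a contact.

Plotting the worst substitution is a common way to summarise a scan, but it lets one variant decide each call. Enrichment reflects probe quality, presentation and recovery as well as binding, and buffer-only controls correct only for tag abundance.

Watch cysteine in particular. In PepSeq scans of GroEL peptides with mouse monoclonals, adding a single cysteine can lower enrichment even outside the epitope, for reasons that remain unsettled. That is a risk for your wheat peptides, although different probe chemistry or redox conditions could remove or reverse it. If it occurs, your plot could show dips nearly everywhere. Other flanking substitutions can also swing scores widely.

Include a few flanking cysteine controls. If any conclusion hangs on cysteine, compare it with serine, alanine and wild type at about five positions well outside the epitope, in triplicate. Analyse it normally if it matches the others, and exclude it from contact calls if it is consistently lower or higher.

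Then plot every substitution, and label a contact only where several chemically different ones support it.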